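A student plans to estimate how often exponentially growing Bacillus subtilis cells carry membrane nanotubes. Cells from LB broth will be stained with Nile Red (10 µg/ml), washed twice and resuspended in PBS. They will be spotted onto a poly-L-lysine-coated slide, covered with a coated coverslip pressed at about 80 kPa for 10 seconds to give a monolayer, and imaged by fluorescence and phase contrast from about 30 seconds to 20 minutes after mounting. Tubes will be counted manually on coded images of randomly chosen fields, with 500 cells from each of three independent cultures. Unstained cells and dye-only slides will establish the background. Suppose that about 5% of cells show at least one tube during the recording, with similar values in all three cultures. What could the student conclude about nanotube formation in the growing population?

The student could conclude only that about 5% of cells show tubes after this mounting procedure. The frequency in the growing population remains unknown and could be far lower.

Pressing at 80 kPa, nearly an atmosphere, between poly-L-lysine-coated surfaces can damage the wall and kill cells. Turgor can then force membrane out through the breaches as tubes, which Nile Red stains. Imaging begins after pressing, so it cannot establish that any tube existed beforehand. Agreement between cultures could simply reflect reproducible injury, and neither background control tests for this.

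The student should compare pressed cells with cells mounted gently on agarose, adding SYTOX Green to see whether tubes accompany cell death.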